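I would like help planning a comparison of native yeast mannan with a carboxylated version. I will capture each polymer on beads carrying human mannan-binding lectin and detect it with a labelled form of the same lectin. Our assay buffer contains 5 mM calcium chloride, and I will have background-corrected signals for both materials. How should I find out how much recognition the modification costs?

Expect less signal from the carboxylated polymer, by a margin that depends on your buffer. At 30 or 100 mM calcium chloride its signal rises while the native signal stays put, so the gap narrows without closing. One buffer cannot show this. Evidence on the size of the shift is limited, so measure your own.

Run both polymers at 5, 30 and 100 mM, holding each level through capture, washes and detection, with separate blanks. Dilute from 100 to 0.78 ng/mL, and further if necessary, because a native signal at its ceiling could conceal a change. If the gap moves, add 75 mM extra sodium chloride to the 5 mM buffer. Recovery equal to that at 30 mM calcium points to a general salt effect.

The cause is unsettled, and the smallest gap has no special claim to be correct. Keep your buffer if the gap is steady. Otherwise, report all three levels, call the loss buffer-dependent, and conclude from the level your application involves. For a physiological question, measure at physiological calcium too.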